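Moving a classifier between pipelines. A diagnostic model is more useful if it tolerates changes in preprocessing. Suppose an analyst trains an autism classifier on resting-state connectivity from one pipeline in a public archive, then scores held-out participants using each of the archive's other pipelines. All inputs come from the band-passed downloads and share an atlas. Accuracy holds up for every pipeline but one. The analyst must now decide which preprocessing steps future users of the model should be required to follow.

Such requirements must rest on the processing that the data really received. Copying them from the documentation can lead to mandating a motion model when part of the trouble is an omitted filter. In ABIDE, for example, the NIAK files labelled filtered duplicate the unfiltered files, unlike those of the other three pipelines.

Begin by obtaining both variants from each pipeline and taking their maximum absolute difference for every participant. A result of zero shows an inactive option. To learn whether such twins are both filtered or both unfiltered, calculate spectra with the correct repetition time for each site and look for strong attenuation above the upper cutoff.

Next, band-pass all the unfiltered series with a single routine, rebuild the features as z = arctanh(r), and repeat training and scoring on the same splits. Compare the within-participant connectivity gaps and the accuracy loss before and after.

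Filtering tends to shift connectivity only modestly, so it is unlikely to explain a large gap, and its effect on accuracy must be measured. Vary other steps singly before making any of them a requirement.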